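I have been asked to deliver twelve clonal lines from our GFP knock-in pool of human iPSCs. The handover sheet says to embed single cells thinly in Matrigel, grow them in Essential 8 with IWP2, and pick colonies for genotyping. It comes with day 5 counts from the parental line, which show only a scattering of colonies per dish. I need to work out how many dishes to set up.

Most people would add Y-27632 and multiply the dishes. But sparse embedded cells still die with that inhibitor alone in albumin-free E8, so I would be throwing away edited clones. I'll seed with 1% (w/v) serum albumin plus 10 µM Y-27632, which should protect about as well as 10% CloneR. The albumin comes out after a day, and IWP2 stays. Since the benefit hasn't held in every lab, I'll first count colonies in triplicate with inhibitor, albumin, both and CloneR, then size the job from those counts.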